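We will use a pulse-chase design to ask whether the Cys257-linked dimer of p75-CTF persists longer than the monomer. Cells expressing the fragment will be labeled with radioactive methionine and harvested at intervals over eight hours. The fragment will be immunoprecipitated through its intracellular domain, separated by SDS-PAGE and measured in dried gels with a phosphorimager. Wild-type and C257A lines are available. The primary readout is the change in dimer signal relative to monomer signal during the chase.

Every immunoprecipitate will be eluted in SDS sample buffer containing 1% β-mercaptoethanol. Although detection is radioactive, the measurement still depends on the fragment migrating as discrete bands. Elution without reductant can scatter p75-CTF into a smear, probably through aggregation, and the missing monomer counts could be mistaken for turnover. Routine 5% buffer could instead convert dimer to monomer. The intermediate concentration is intended to remove the smear while leaving the transmembrane linkage intact.

Support for 1% comes from one laboratory's immunoblots, so a spare precipitate will first be split and eluted at 0%, 1% and 5%. Unloaded lanes will separate these conditions to limit reductant carryover by diffusion. Dimer loss will prompt a lower concentration, and residual smearing a slightly higher one. The C257A line and a fully reduced aliquot will establish the dimer's identity.

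Each harvest will be lysed cold with protease inhibitors and 10 mM iodoacetamide. Early samples will not wait in elution buffer, because exposure time and heating both affect partial reduction. We will plot background-corrected dimer counts divided by monomer counts against chase time, as a relative measure, and state the reductant concentration.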